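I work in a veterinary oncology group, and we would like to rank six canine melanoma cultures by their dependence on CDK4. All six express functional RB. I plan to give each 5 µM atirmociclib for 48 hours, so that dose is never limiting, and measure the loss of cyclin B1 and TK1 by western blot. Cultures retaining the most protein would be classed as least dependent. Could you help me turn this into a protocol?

Start by testing whether 5 µM really gives the greatest loss. In human prostate cancer cells with RB, a day of atirmociclib suppresses E2F-regulated proteins at lower doses, while at 4 µM several come part of the way back. My own suspicion is that the drug starts to act on other CDKs there, as it can in enzyme assays. I would not assume that dog melanoma at 48 hours behaves identically, but a similar rebound would make a sensitive culture look independent of CDK4 and scramble your ranking.

Here is how I would proceed.

First, seed all six cultures sparsely enough that the controls are still dividing at harvest. Include an RB-deficient line, preferably canine, and confirm that your antibodies recognise the dog proteins.

Second, treat triplicates with vehicle and 0.05, 0.2, 0.5, 1.5 and 5 µM atirmociclib. Set up a series with a more selective inhibitor, such as AU2-94, beside it. Collect at 24 hours and at your intended 48 hours, since the response may change with time.

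Third, divide each collection. Use one portion to measure G1, S and G2/M fractions by DNA staining. Blot the rest for phospho-RB and FOXM1 as well as cyclin B1 and TK1. Do both, because a normal G2/M fraction does not exclude a protein rebound.

Fourth, measure growth in sister wells at every dose. Inhibition of the RB-deficient line warns you that the drug is doing something outside the CDK4–RB pathway.

Finally, plot each culture's markers against dose, allowing the line to rise as well as fall. Look particularly for bands that are stronger at 5 µM than at intermediate doses, and compare the shape with the AU2-94 series.

If the markers remain suppressed, G2/M does not increase and the RB-deficient line grows normally, use 5 µM as planned. If not, rank all six at a common lower dose that suppresses the markers and produces G1 arrest in the responsive cultures.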